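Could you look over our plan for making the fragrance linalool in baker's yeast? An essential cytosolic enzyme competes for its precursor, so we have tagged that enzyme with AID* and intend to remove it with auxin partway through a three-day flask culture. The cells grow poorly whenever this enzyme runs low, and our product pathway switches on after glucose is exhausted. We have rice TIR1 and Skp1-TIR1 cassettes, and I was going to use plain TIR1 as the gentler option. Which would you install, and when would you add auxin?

I would install Skp1-TIR1, because in S. cerevisiae it is likely to be the gentler one. Tethering sounds stronger and helps in fission yeast, but here plain TIR1 tends to act faster and can remove roughly a third of a target without auxin. The fusion largely preserves the baseline, and your culture can afford its two to three hours of depletion.

That ranking rests on limited reporter evidence, so check your enzyme. Express each receptor from the same medium-strength promoter, and keep a tagged strain with no receptor. Using background-subtracted fluorescence or a quantitative blot without auxin, calculate leak = 1 − signal(receptor)/signal(no receptor). Also compare tagged and untagged strains, since the tag can change abundance or product formation even when growth looks healthy.

Next, add 1 mM NAA in early log phase, including to the receptor-free control, and follow depletion for several hours. Keep the least leaky design that is fast enough.

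Finally, compare titres after induction before and after the diauxic shift. Early removal of a competitor can help, but arresting growth before your pathway switches on can cost much of the product.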